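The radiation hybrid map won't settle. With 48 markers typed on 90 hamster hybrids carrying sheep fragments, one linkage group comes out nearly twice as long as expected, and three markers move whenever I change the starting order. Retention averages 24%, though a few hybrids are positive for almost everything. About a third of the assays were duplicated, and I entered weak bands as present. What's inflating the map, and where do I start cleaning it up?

Scoring errors are the likeliest cause, particularly those weak bands, because each false call looks like extra breakage and stretches the map. Your 24% retention is fine.

1. Rescore weak bands and discordant duplicates as unknown, then rerun the map. Substantial shrinkage points to scoring.
2. Rerun without the nearly all-positive hybrids. They may be contaminated or simply retain a lot of sheep DNA, but contribute little ordering information either way. Check them with markers from other chromosomes.
3. Drop the three wandering markers one at a time. One whose removal sharply shortens the map is suspect. Unusually high retention suggests hamster amplification or multiple loci, while low retention suggests dropout.
4. Retype those markers in duplicate, plus any isolated calls that contradict both neighbours, with sheep, hamster and water controls. Raise the annealing temperature or redesign the primers if hamster amplifies.
5. Regroup at a stricter two-point LOD, around 6 to 8, in case a weak link has joined two groups.

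Then build a framework at 1000:1 odds and place the remaining markers in intervals, using the sheep assembly as a cross-check. Markers with nearly identical patterns may never order reliably. Also make sure your expected length comes from a panel with the same radiation dose, since centiray distances increase with dose.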